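A fly geneticist would naturally assume that cells lacking a stress reporter never mounted a stress response. Yet after prolonged genetic killing in larval tissue, the reporter is depleted in dying cells, probably by death itself. A shorter pulse with a few hours' recovery shows that they do respond. We ask all users to remember that a damaged specimen can lose signal just where the effect is strongest.

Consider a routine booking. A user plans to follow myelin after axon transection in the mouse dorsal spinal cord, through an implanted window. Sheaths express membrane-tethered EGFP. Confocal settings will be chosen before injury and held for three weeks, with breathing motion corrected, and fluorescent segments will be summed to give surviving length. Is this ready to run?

As in the fly, darkness would be read as absence. Settings chosen on healthy myelin could miss thinned membrane and suggest early breakup. Earlier sampling won't serve here, since late survival is the question.

In cortex, sheaths deprived of axons can retain dim bridges between bright pieces. Two-photon imaging detects these, and subtracting confocal gaps probably exaggerates loss. For spinal cord this remains a suspicion, so first book one session on both instruments, and look for a confocal deficit peculiar to degenerating sheaths. Unless the two agree, run the whole series on the two-photon at 920 nm, tuned on axonless sheaths, and trace the bridges as surviving length.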